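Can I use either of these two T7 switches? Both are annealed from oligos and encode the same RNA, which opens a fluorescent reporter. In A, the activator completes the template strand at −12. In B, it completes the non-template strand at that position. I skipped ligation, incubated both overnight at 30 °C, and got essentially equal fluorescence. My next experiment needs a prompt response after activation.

Calling them equivalent would confuse equal plateaus with equal rates. Once all the reporter is open, further RNA is invisible, so a slow gene has all night to catch up.

Choose A. Its non-template strand is unbroken, and a promoter with a template nick at −12 works nearly as quickly as an intact one. Expect B to need something like double the response time, even though it preserves the strand that T7 polymerase reads. Weaker binding might be responsible, but that is unproven. Save B for when you want a delay.

To see the difference, read fluorescence continuously from the moment you add activator, using at least as much activator as gene. Match DNA concentration and enzyme batch, and include activator-free wells and an intact promoter making the same RNA. Compare the initial slopes, the onset delays and the times to half signal. Treat twofold as a starting guess, because the supporting evidence is narrow and indirect. If B trails A, that alone is no reason to suspect bad annealing.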